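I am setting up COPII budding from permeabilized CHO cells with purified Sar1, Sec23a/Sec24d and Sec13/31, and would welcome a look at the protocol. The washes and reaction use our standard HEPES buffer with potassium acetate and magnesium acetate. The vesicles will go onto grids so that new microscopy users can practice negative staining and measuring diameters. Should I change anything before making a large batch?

Your buffer can stay as it is. The time to reconsider it is when a result depends on binding at the Sec24 B site, for instance when measuring how much 4-phenylbutyrate reduces p24 packaging. Acetate occupies that site in human Sec24a crystals grown in 500 mM acetate, and it might compete with signals or drugs in solution, so those experiments are done in chloride.

Your vesicles are for staining and sizing practice. Nothing you will measure reports on that site, and acetate buffers are well established for producing COPII vesicles.

Permeabilize and wash the cells in your standard buffer, then incubate them with the coat proteins and nucleotides as your protocol specifies. Remove the donor membranes with the usual medium-speed spin and collect the vesicles from the supernatant. Carry a small reaction without coat through the same steps, so that the trainees can see what background membrane fragments look like. Check one grid from each for particle density, and then make the large batch in acetate.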